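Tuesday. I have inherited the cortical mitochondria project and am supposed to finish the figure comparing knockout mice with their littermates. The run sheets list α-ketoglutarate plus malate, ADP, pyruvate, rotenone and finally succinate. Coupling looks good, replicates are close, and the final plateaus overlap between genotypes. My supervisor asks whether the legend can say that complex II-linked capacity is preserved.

I can't write that yet. The α-ketoglutarate was still there when succinate went in. Despite rotenone, it can cut the rate by two-fifths or more and bury a modest deficit, probably through oxaloacetate inhibiting complex II. Clean traces wouldn't warn me.

Glutamate clears oxaloacetate, so I'll repeat the sequence with 10 mM glutamate and 2 mM malate, leaving α-ketoglutarate out, and compare genotypes there. The evidence is narrow, so each preparation gets both mixtures in separate chambers. Meanwhile, my legend will name the substrates and say that inhibition could have masked a difference.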